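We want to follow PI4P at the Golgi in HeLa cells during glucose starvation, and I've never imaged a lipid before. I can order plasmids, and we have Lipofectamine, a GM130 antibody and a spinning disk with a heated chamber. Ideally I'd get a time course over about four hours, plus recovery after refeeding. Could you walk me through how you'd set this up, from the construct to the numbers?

I'd use GFP-P4M-SidM from Addgene, with a red Golgi marker such as mCherry-GalT. Choose single P4M and keep expression low, since excess probe sequesters PI4P and distorts the Golgi. The tandem version is better for weak pools but perturbs more.

1. Transfect a 35 mm glass-bottom dish with 100 to 200 ng of each plasmid, topped up with empty vector. Image 16 to 24 hours later.
2. Equilibrate at 37 °C with humidity and 5% CO2, or use HEPES. Pick dim cells with normal Golgi ribbons.
3. Record a 15 minute baseline, taking short stacks every five minutes at low power with focus lock.
4. Wash twice into warm glucose-free, pyruvate-free DMEM with 10% dialysed serum, since ordinary serum contains glucose. Image for four hours, restore glucose, and follow for another hour.
5. Run an identically washed, fed control to reveal bleaching and drift. Confirm that a PI4KIIIβ inhibitor, such as 1 µM PIK-93, lowers the Golgi signal.
6. Subtract background, mask the Golgi using the red channel, and divide mean Golgi GFP by cytosolic GFP. Normalise each cell to baseline.
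7. Collect about 20 cells per condition on three separate days, treating days as replicates.

Use GM130 on fixed coverslips to compare Golgi shape in transfected and untransfected cells, and set your brightness cutoff accordingly.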